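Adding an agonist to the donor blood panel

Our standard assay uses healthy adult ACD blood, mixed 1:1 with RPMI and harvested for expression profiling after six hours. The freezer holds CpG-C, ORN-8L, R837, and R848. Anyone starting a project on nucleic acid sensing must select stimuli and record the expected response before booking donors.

1. Sort the stocks by chemistry, since the receptor alone can mislead. CpG-C and ORN-8L are oligonucleotides, while R837 and R848 are small molecules.

2. Record "IL-1/NF-κB dominant, interferon weak or absent" for both oligonucleotides. This matters most, because expectations taken from isolated PBMCs can name the wrong dominant program in our assay.

3. Choose R837 or R848 when you need interferon in blood, allowing for inflammation from R848. Use PBMCs if it must come through TLR9.

4. Pilot a range of oligonucleotide doses in each donor's blood and PBMCs. Step 2 has limited support, and experience elsewhere is mixed. Repeat after changing anticoagulant, timing, oligonucleotide, or delivery reagent.

5. Include R848 and recombinant IFN-α to confirm that the blood can produce and sense interferon. If they work and the oligonucleotide gives interferon only in PBMCs, suspect the matrix before discarding stock.

6. Report the percentage of genes up twofold or more over the donor's unstimulated well. Score IL1B, IL6, TNF, and CCL3 apart from IFIT1, ISG15, MX1, and RSAD2, because pooling hides which program responded.

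7. Test stocks for endotoxin, which can mimic the inflammatory result.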